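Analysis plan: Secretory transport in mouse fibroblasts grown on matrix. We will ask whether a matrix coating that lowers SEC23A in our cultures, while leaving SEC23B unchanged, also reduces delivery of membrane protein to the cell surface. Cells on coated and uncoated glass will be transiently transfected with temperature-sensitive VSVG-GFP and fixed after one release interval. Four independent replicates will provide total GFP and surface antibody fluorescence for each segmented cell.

We will estimate the effect separately at each level of cargo expression. A partial loss of ER export capacity shows mainly under heavy load, probably because SEC23B suffices otherwise. Most cells express modest amounts, so an expression cap or a single average, even an expression-matched one, could hide a defect.

1. We will choose exposures that leave the brightest cells unsaturated and retain all healthy, GFP-positive cells, including those lacking surface signal. A plateau in surface signal will not justify exclusion, because it may mark limiting capacity. Antibody titration will rule out a staining plateau.
2. Transport will be background-corrected surface fluorescence divided by background-corrected total GFP.
3. Within each replicate, the top fifth of the uncoated distribution will define high expression, and the remainder will be halved into low and medium. No cutoff is established, so we will fix these boundaries before comparison and apply them to both conditions. We will aim for at least 50 to 100 cells per class, condition and replicate.
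4. For each class and replicate, we will calculate R = median coated transport / median uncoated transport. Percentage inhibition will be 100 × (1 − R).
5. All classes will be reported. The primary test will compare log R(high) with zero across replicates. Load dependence will be tested using each replicate's log R(high) − log R(low).
6. We will check whether curves of transport against expression separate as load rises, whether conclusions survive other cutoffs, and whether expression within classes is similar between conditions.
7. If bright cells are scarce, we will image more or raise expression. Depleting both paralogs will provide a positive control at ordinary loads.

For planning, we anticipate around 20–30% inhibition in high expressers and little elsewhere. This expectation is thinly supported and may not carry over to fibroblasts. A high-load defect would establish neither SEC23B compensation nor impaired export of endogenous cargo.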